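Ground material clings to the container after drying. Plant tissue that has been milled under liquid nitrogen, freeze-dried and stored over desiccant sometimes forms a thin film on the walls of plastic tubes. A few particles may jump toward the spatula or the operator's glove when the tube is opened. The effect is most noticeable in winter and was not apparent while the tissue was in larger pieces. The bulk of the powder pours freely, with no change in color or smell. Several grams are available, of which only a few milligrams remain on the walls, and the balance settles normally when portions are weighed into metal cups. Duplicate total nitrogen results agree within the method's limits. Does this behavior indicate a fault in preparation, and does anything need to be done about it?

No, this is ordinary static electricity, and the preparation is sound. Fine, very dry particles pick up charge as they rub against plastic, and the charge drains away slowly in dry winter air. Larger pieces are too heavy to be moved by it, which is why the effect appeared only after milling.

Nothing needs correcting. A few milligrams out of several grams is a loss of roughly 0.1%, and the steady balance and agreeing nitrogen duplicates show that the measurement is working. Moisture uptake would instead tend to produce caking and poor flow.

If the clinging becomes a nuisance, these measures help, in order of convenience:

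1. Tap the closed tube on the bench or spin it briefly, then let it stand for a minute before opening.
2. Keep using metal cups and a metal spatula, and avoid rubbing the tube with gloves or dry tissues, which adds charge.
3. Pass the tube through an ionizer or use an antistatic gun just before weighing.
4. Store future batches in glass vials, which usually hold less charge.

The powder should stay over desiccant, since letting it take up moisture to reduce static would alter the mass on which the results are based. The film can be left on the walls, and wiping the spatula and any dusty gloves between samples will keep stray particles from carrying over.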